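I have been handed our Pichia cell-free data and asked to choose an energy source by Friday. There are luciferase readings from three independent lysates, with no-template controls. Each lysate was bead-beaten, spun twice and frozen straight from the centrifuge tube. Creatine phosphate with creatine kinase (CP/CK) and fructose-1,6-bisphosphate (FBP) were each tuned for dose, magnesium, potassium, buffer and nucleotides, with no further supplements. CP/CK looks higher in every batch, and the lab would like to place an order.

A hasty verdict for CP/CK would be wrong if the preparation had handicapped FBP. That can happen after gel filtration or dialysis, which probably strips out small molecules needed for glycolysis. CP/CK brings its own enzyme and so escapes the problem. With desalted material, I would remake the lysate before deciding, because FBP can give roughly double the CP/CK yield in crude Pichia extract, and restoring NAD and phosphate does not seem to achieve the same thing.

Our lysates, however, went from the centrifuge to the freezer. Their small molecules were never removed, so there is nothing to remake. Nobody added NAD either, which can depress yield in crude extract, and both sources had their own tuning. I can treat this as an ordinary comparison.

1. I will check that the readings fall within the luminometer's linear range and that paired reactions used the same template, lysate fraction and incubation time.

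2. I will subtract the matching no-template signal from each reading.

3. I will average replicate wells within each lysate. The independent unit is the batch, which gives me three pairs.

4. For each batch I will calculate d = ln(CP/CK signal ÷ FBP signal). The 95% confidence interval is the mean of d ± 4.30 × s/√3, where s is the standard deviation of the three values. Exponentiating gives the fold difference and its limits.

5. If the interval lies above one, I will recommend CP/CK. If it includes one, I will report that the size of any lead is uncertain and weigh the reagent costs against the effort of testing more batches.

I have no reason to distrust a CP/CK win here. The evidence for an FBP advantage is limited, and it does not outweigh a fair test in our own crude lysates. Provided the arithmetic agrees with the raw readings, we will order creatine phosphate and kinase on Friday.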